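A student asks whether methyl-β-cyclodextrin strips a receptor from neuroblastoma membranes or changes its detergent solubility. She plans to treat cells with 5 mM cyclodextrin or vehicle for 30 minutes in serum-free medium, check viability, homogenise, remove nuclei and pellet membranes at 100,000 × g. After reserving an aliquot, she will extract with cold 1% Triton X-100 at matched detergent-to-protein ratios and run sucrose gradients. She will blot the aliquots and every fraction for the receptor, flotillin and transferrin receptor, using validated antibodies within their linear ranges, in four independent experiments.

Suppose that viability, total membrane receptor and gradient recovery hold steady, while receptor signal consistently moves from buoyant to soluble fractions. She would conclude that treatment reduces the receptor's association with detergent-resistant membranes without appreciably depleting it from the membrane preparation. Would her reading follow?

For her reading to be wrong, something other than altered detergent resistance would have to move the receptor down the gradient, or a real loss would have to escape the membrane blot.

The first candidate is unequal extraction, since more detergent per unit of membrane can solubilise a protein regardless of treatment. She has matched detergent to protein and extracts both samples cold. Any lipid that cyclodextrin removes is part of the treatment being tested. Hidden receptor loss is also unlikely, because the reserved aliquot and gradient recovery hold steady on linear blots while the soluble fractions gain signal.

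Does she need to know which lipids were removed? She would if she attributed the shift to cholesterol loss. Cyclodextrin can also extract phosphatidylcholine and sphingolipids, and findings on which lipids fall are mixed, so that claim would require checking several classes in her own cells. Nor would flotation establish rafts in living cells. However, she claims only that treatment reduces association with detergent-resistant membranes without appreciably depleting the receptor from the preparation, and she measures both directly. Her reading follows, and she should go ahead as planned.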